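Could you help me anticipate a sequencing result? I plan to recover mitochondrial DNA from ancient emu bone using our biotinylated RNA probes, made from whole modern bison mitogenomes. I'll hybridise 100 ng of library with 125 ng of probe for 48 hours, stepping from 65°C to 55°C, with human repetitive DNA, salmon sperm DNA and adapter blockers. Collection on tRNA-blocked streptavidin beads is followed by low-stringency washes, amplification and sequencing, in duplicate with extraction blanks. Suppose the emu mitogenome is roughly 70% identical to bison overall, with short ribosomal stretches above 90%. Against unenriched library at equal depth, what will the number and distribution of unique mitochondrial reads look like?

Long, cool hybridisation and gentle washes tolerate mismatches, so the conserved ribosomal stretches should pair well, while short ancient fragments from divergent regions will often be lost. Could the procedure favour mitochondrial DNA without any pairing? That would require a physical difference for the beads to select, but mitochondrial and nuclear library molecules are both short, linear and flanked by identical adapters. Modest composition biases would hardly concentrate reads specifically where the species match.

Provided the library contains enough distinct emu molecules, expect substantially more unique mitochondrial reads than without enrichment. Coverage will be uneven, peaking in conserved 12S and 16S segments, patchy across protein-coding genes and poorest in the control region.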